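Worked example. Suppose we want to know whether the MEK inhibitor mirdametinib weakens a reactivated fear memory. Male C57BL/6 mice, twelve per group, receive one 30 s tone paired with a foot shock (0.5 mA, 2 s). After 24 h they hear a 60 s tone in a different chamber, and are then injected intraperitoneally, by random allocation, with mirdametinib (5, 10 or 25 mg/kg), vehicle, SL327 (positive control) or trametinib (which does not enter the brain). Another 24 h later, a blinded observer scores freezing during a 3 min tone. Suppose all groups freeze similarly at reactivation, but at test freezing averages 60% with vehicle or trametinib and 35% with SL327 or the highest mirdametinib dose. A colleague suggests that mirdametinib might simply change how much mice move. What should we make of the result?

If I wrongly concluded that the memory had weakened, where would the error have entered? Similar freezing at reactivation cannot exclude a movement effect, because it precedes injection. Trametinib covers peripheral MEK inhibition, but not an action in the brain, which SL327 could share. So the unseen step would be a central effect that makes mice restless at test.

How large would that have to be? It must cut freezing from 60% to 35% a full day after one dose. Drug levels should be well below their peak by then, even if some inhibition lingers, and malaise or sedation would tend to increase immobility. I find marked next-day hyperactivity unlikely, and pre-tone activity in any recordings would offer an easy check.

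I also wonder whether the unreinforced tone began extinction. But one minute is little extinction training, and MEK inhibition should impair that learning, leaving more freezing, which is the opposite of what happened.

I would therefore read this as 25 mg/kg mirdametinib weakening the fear memory as measured a day later, most likely by disrupting reconsolidation through central MEK inhibition, in agreement with SL327. Altered movement is a poor explanation. To claim specifically that the effect requires reactivation, I would add a group dosed without the reminder tone.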